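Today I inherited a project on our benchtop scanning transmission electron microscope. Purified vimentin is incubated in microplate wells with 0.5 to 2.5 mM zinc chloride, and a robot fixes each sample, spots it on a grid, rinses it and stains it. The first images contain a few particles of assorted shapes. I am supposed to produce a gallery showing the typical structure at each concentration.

These images record only what sticks to a grid and survives rinsing. Zinc can gather vimentin into huge bundles that grids miss, probably through losses at those steps, so my particles may be unrepresentative. I'll check by mixing 5 µL of 10 µM protein with 5 µL of double-strength zinc directly on a slide for each dose. After 15 minutes under a coverslip, kept wet and unwashed, I'll photograph wide fields by differential interference contrast, then confirm any fibres using fluorescently labelled vimentin. The electron microscope remains right for NaCl filament controls.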